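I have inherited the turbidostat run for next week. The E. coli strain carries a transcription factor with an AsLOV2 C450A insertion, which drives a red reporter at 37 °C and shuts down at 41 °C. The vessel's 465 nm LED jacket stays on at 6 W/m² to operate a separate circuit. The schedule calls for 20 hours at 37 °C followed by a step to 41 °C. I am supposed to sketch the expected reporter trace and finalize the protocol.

My first sketch would be a high plateau followed by a drop on heating, since C450A cannot form the flavin adduct. But that jacket runs all day. Sustained blue light can push this mutant into a lit-like state anyway, probably through flavin photoreduction, and I cannot count on aeration to prevent it.

Dose is irradiance times time, so 6 W/m² × 72,000 s gives 432 kJ/m² before the heat step. Around 350 kJ/m² delivered overnight is enough to turn such hybrids off. I should therefore draw a trace that is already low at 37 °C, perhaps tenfold or more below a dark culture, with little left for heating to remove. The threshold is unknown and cells shade one another in this vessel, so the size needs checking here.

These are my steps.

1. I will run the temperature step with the jacket off and the vessel covered. This change matters most.
2. I will compare cultures held at 37 °C dark, 37 °C lit and 41 °C dark, at the same density setpoint.
3. Each condition gets an insert-free factor to reveal nonspecific effects and a factor-free strain to set background.
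4. I will log the liquid temperature, because a few degrees of LED heating would also turn the hybrid off.
5. Once the reporter settles, I will divide fluorescence by density, then divide the 37 °C dark value by each treated value. Real switching should bring the hybrid toward background while the insert-free factor stays high.
6. If the other circuit must have light, I will try several shorter exposures and confirm that the hybrid stays active under the exact schedule we choose.

A quick sample taken under room light should be harmless. The 20 hours of blue light have to come out of the temperature protocol.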